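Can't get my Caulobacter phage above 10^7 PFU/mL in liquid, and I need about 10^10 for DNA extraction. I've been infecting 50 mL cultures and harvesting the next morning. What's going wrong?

My best bet is that the infection ratio and harvest time are off. Too much phage kills the culture before it builds biomass, too little lets it reach stationary phase, and overnight incubation lets progeny adsorb to debris and survivors.

Infect small PYE cultures at OD600 0.1 to 0.2, at 30°C, with MOIs of 0.001, 0.01 and 0.1. Titre every two hours and next morning, then scale up the best condition. If all stay low, check that the medium has about 1 mM magnesium and 0.5 mM calcium. Also titre before and after chloroform or filtration, since either can lose phage.

Otherwise, flood several nearly confluent plates with 5 mL of PYE each, soak for a few hours and pool. Concentrating 50 mL at 10^9 PFU/mL with PEG gives enough for extraction.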